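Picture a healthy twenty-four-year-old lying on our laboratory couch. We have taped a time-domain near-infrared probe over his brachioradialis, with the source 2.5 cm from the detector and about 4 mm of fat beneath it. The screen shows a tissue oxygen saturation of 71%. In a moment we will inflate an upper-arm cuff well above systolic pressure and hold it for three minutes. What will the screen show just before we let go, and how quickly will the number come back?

The rate at which measured saturation falls depends strongly on the instrument measuring it. An arm like his may lose around 11 points per minute on a clinical continuous-wave oximeter and only about 4 on our system.

You might have expected ours to fall faster because it can sense deeper, or tried calculating the slope from oxygen consumption. Either shortcut, like borrowing a continuous-wave value, can leave you about 2.5 times too steep. Continuous-wave devices make assumptions about scattering, while a bulk time-domain fit blends muscle with less active skin and fat. Both could contribute, although neither is an established cause.

So begin with values for a similar instrument, spacing and muscle. Here that means about 4 points per minute, with 3 to 5 being ordinary.

Next, subtract rate times duration from baseline. Seventy-one minus four times three gives 59%, assuming the early slope continues. After release, expect a climb of about 1 point per second and then an overshoot.

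Third, pilot any borrowed threshold. Waiting for 40% would keep him cuffed for nearly eight minutes, which is why we fix the duration.

Fourth, keep to one muscle and write down the fat thickness, since even neighboring muscles differ. Update your prediction from pilot traces, fitting the fall over the first minute and the recovery from release until it crosses baseline.

Fifth, verify that his finger pulse has vanished. A slow decline by itself does not tell you that the cuff leaks.

Finally, before combining devices, plot their difference against their mean across the whole test. Similar resting values can conceal disagreement that changes with saturation, and no constant offset repairs that. Look also for traces flattened at a monitor's reporting limits.

These expectations rest on limited evidence in young adults. They do not tell us which device is right, or that every continuous-wave device reads steeper. For exercise, other sites, wider spacing or layered fits, collect fresh reference values.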